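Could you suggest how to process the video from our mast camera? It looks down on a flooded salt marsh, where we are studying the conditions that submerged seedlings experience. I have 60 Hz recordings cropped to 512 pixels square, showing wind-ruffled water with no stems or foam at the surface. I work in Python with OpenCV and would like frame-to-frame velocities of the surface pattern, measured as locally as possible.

Call `calcOpticalFlowPyrLK` with `winSize=(129,129)` and `maxLevel=0`, which gives one pyramid level. Track each step backward too, accepting return errors up to about 8 pixels, because a subpixel cutoff can eliminate most water tracks.

This sacrifices locality for a reason. Wavelets look alike and change shape, so even default-sized patches can leap to the wrong one, especially when coarse levels extend the search. A broad patch matches many wavelets together.

These values are only informally tuned, so overlay tracks on your video, and shrink the window only if leaps stay equally rare.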